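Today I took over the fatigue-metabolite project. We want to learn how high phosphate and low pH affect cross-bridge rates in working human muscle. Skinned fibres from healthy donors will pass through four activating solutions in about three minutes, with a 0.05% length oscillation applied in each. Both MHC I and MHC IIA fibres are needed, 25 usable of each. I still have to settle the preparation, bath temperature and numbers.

First I will commit to 37°C and prepare the fibres to tolerate it. That means glutaraldehyde-fixing both ends, placing fresh T-clips on the fixed parts, and giving one maximal contraction at 15°C. I will then relax each fibre, restore sarcomere length to 2.65 µm, and warm it over 1–2 minutes before pre-activation.

A cooler bath looks safer, given what is said about fast fibres, but it could answer my question wrongly. Phosphate with acidosis can slow IIA kinetics at 25°C yet speed them at body temperature. Cooling would also save few fibres, because with this preparation and such slight movement I should lose only around one in twenty of either type.

I therefore need 25/0.95, or 27 per type, rising to 29 if I allow 12%. Since typing comes afterwards and MHC I may make up only 35%, the cautious total is about 82.

The loss estimate is not widely established, so I will compare tension decline across types and solutions, discarding poor fits and declines above 10%. Should exclusions run well past 12%, I will inspect my mounting first.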